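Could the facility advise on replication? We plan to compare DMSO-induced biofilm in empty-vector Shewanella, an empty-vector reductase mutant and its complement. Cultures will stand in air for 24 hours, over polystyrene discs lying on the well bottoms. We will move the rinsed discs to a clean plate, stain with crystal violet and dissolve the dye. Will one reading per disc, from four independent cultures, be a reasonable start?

Reply: People often worry about stained loose cells, but your rinse deals with those.

The design resembles assays in which several deposits feed one reading. An unresponsive deposit then shrinks the apparent response of the rest, provided that it actually enters the measurement. In whole wells, an empty plasmid can swell the air–liquid ring until it hides a twofold DMSO effect arising on the bottom. Your ring, however heavy, stays on the wall of the discarded plate, so it cannot dilute anything.

Go ahead with one reading per disc, since that already measures the bottom film alone. Dissolve each in the same volume, read at 590 nm and subtract a sterile disc's blank. Treat the four cultures as your replicates, and use their scatter to decide whether you need more.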